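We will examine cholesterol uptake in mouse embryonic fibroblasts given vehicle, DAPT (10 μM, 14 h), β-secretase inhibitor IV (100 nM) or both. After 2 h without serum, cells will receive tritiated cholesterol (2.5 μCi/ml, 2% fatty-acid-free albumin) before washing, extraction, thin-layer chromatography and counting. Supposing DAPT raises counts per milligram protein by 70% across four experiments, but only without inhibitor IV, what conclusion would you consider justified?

DAPT blocks γ-secretase, causing its substrates to accumulate, including the APP fragments C99 and C83. Inhibitor IV blocks the β-secretase cleavage that produces C99 while sparing C83 production. If DAPT acted through loss of Aβ, loss of Notch signalling or a nonspecific membrane effect, the increase should persist with both drugs present. Its disappearance points to a β-secretase product that builds up when γ-secretase cannot clear it.

The inhibitor-only group shows whether inhibitor IV simply depresses uptake by itself. Serum withdrawal and albumin delivery are shared by all groups, normalising to protein accounts for differences in cell mass, and a 70% rise across four experiments is substantial for this assay.

The justified conclusion is that γ-secretase inhibition increases net uptake of exogenous cholesterol in these fibroblasts in a manner that requires β-secretase activity. Although the drugs do not identify the substrate directly, accumulated C99 is the most likely mediator.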